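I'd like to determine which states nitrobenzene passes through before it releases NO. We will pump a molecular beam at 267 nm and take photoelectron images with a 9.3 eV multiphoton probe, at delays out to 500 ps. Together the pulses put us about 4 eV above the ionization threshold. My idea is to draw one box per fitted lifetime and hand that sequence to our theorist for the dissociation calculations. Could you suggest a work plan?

That 4 eV margin is less reassuring than it looks. Under these conditions, imaging follows the singlets but shows nothing corresponding to a 4–6 ps step in nitrobenzene's solution absorption. Gas-phase electron diffraction has a similar timescale, which weighs against blaming the solvent alone. Your diagram could therefore omit a stage preceding NO release.

First, and most important, add broadband transient absorption pumped at 267 nm. Prepare about 10 mM nitrobenzene in hexane and in isopropanol, and probe from 340 to 750 nm. Expect the 340–475 nm region to fall as the 575–750 nm region climbs.

Second, examine the shapes before drawing another box. Transfer from T2 to T1 has computational support, but the step could also be T1 cooling or adjusting its geometry. Fit a cooling model first if the bands move or narrow. Favor a separate intermediate if they keep their shapes and the rates match. For any predicted stage that produces no extra component, rapid decay remains a fair possibility.

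Third, if an intermediate is favored, have your theorist calculate its ionization channels. Ionization tends to remove one electron without rearranging the rest, so T2 might require more energy than you supply.

Fourth, apply for extreme ultraviolet time only if those channels are out of range, and then look at high binding energies. Picosecond dynamics do show up this way in 2-nitrophenol, pumped at another wavelength, but recovery of your step has yet to be demonstrated.

Finally, keep solution times out of the beam model. The slowest component is around 100 ps in the gas, a few hundred picoseconds in isopropanol and over a nanosecond in hexane.

Give your theorist the imaging-based singlet kinetics now, and hold the triplet sequence until you have examined the absorption spectra.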